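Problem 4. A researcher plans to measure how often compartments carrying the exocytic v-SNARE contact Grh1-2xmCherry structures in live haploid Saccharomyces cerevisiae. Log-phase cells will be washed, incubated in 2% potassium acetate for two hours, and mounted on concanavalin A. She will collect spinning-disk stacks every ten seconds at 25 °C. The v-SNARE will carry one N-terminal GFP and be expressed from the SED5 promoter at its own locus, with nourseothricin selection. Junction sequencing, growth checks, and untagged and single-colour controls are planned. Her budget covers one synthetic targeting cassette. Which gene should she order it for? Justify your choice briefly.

Budding yeast has two exocytic v-SNAREs, the paralogues Snc1 and Snc2, so the task is to choose between them. Both cycle through secretory vesicles, the plasma membrane and the endosomal and late Golgi system. Both are anchored by their C termini, leaving an N-terminal GFP in the cytosol. Topology therefore does not separate them, and acidic compartment interiors will not quench either tag.

The familiar marker is GFP-Snc1, but its reputation rests largely on extra copies expressed from strong promoters in growing cells. Here there is one copy, one fluorophore and a modest promoter, followed by two hours of starvation and repeated stacks. Dim compartments that escape detection would be scored as missing contacts, so familiarity is a weak reason to choose it.

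Snc2 is normally the more abundant paralogue. That does not guarantee a brighter fusion, because either gene would receive the same SED5 promoter. It does, however, determine what remains unlabelled. Tagging SNC1 leaves the major v-SNARE invisible and using the same sorting machinery, so the fluorescent protein represents a minority of the pool. Tagging SNC2 leaves only the minor paralogue untagged, so the label should represent a larger share of the v-SNARE being studied. Any advantage that Snc2 has in transcript or protein stability may also survive the promoter exchange.

The possible cost is that replacing the SNC2 promoter lowers total v-SNARE supply. Either paralogue alone supports growth and secretion, however, and SNC1 remains intact, so a serious defect is unlikely and the planned growth checks address it. Finally, SNC1 contains an intron whereas SNC2 does not, but an insertion at the start codon can leave that intron undisturbed, so this carries little weight.

She should order the cassette for SNC2, with the nourseothricin marker followed by the SED5 promoter and GFP fused in frame. This is a moderately confident preference, since Snc1 might also work, but Snc2 is the better use of a single order.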